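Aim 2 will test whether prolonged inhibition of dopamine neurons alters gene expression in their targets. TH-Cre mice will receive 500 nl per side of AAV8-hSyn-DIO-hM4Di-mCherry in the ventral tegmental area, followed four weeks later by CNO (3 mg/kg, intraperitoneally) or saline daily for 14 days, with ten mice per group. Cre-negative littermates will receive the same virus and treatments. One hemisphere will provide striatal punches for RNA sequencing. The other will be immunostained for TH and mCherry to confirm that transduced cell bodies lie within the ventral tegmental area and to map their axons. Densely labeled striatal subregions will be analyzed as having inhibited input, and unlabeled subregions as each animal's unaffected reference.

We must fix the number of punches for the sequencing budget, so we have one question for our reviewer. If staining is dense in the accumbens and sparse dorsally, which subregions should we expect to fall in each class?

Dense accumbens labeling with sparse dorsal labeling is the expected pattern for this injection, but it does not divide the striatum into inhibited and unaffected tissue. The accumbens shell and core, and the olfactory tubercle if sampled, should fall in the inhibited class. The difficulty lies with the reference.

A 500 nl injection of AAV8 may reach the adjacent medial substantia nigra, whose dopamine neurons also express Cre. The transduced population would then include strongly expressing cells near the needle and weaker ones at the margin. Because mCherry is fused to the receptor, an axon is visible only if enough receptor travels down it, whereas inhibition needs receptor only at the cell body. The map will thus favor the strongest cells and may miss inhibited ones projecting dorsally. The planned cell body staining will catch gross spread, but it comes from a different injection than the one supplying the sequenced hemisphere.

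Even accurately mapped sparse input could matter, since each dopamine axon branches widely. The dorsomedial striatum is therefore likely to be partly affected. The dorsolateral striatum should receive the least inhibited input, but accumbens output influences nigral dopamine neurons, and fourteen days of altered movement or feeding could change transcription there too. Subtracting it could erase shared responses or make a dorsal change appear to be a ventral one.

Other concerns are already covered. Cre-negative mice given CNO control for the drug and its conversion to clozapine, and saline-treated TH-Cre mice control for receptor expression. These groups also provide a reference for each region, avoiding the large baseline differences between dorsal and ventral striatum.

I am confident in classing the accumbens as having inhibited input, less sure how much the dorsal regions will change, and would class no subregion as unaffected in advance. I recommend budgeting two anatomically defined punches per mouse, one accumbens and one dorsolateral, giving 80 libraries across the four groups of ten. Both should be treated as outcomes, testing within each region whether the difference between CNO and saline in TH-Cre mice departs from that in their Cre-negative littermates.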